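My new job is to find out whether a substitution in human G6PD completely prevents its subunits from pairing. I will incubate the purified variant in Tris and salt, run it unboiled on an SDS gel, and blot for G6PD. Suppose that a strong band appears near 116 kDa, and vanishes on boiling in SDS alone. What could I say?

Looking intact can flatter something that no longer works, just as drug-treated Leishmania parasites can exclude a death stain yet fail to regrow. Severe G6PD variants can likewise persist as a slow, dysfunctional dimer while wild type mostly dissociates. To judge function, I would quantify each dimer band as a lane fraction and flag excess slow dimer, verifying by assay since reports are mixed.

That error requires a claim about function, though, and mine concerns only pairing. My dimer may well be inactive, but it still contains two subunits. I will read the band in the ordinary way, and report that the substitution does not abolish dimerisation.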